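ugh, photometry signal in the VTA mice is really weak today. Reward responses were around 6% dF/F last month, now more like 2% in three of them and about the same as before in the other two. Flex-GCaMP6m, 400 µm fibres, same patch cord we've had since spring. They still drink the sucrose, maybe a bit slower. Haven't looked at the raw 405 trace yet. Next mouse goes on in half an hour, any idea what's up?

My best bet is poor coupling at the ferrule in those three mice. With two still normal on the same cord, a general rig fault is unlikely. Before the next mouse, clean the cord tip and implant face with alcohol on a lint-free swab, let them dry, and fit a fresh sleeve, seated with no gap. Check power at the tip against last month's, typically 20–50 µW for the blue channel, and gently flex the cord while you do, in case it has an intermittent break. Keep the LED and gain settings unchanged.

Then spend five minutes comparing raw 405 and 470 traces with last month's for one weak mouse and one good one. If both channels are down or jumpy and recover on reconnecting, it was coupling. Cord autofluorescence stays when brain signal drops, which is why dF/F shrinks. If the raw 470 responses look as big as before, suspect the 405 fit or extra background light.

The next candidate is motivation or learning, especially as they're drinking more slowly. Check weights, restriction and whether those three share a cage that got extra food or water, and make sure the sucrose is fresh. If the reward is cued, a month of training can also shift the dopamine response to the cue. Give a few unexpected rewards and align to the first lick, since variable latencies flatten a delivery-aligned average. Normal responses there mean the recording is fine.

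If those responses and the spontaneous transients stay small after cleaning, consider bleaching, scarring at the tip or a shifted implant. Check for a loose headcap, and have any mouse that's losing weight unexpectedly looked at. Rest them from recording for several days and retest, then check placement and expression by histology if they don't recover.

Go ahead with the next session, and add a couple of minutes of baseline plus five surprise rewards at the end for comparison.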